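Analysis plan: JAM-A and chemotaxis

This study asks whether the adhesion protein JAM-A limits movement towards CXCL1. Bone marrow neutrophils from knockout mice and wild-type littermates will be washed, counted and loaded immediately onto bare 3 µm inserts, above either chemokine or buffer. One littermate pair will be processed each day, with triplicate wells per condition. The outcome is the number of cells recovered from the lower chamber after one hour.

A hasty transwell comparison can wrongly conclude that an adhesion protein has no influence on migration. This happens when the protein acts through junctions between neighbours, and the controls are dissociated just before the assay or plated too thinly to touch. Both genotypes then lack the restraint. Such cells need dense seeding and about 12 hours of starvation on the membrane before any attractant is supplied.

The cells here are neutrophils, which cross a bare filter individually and do not build a junction-linked layer. Loading them at once therefore removes no junctional restraint, while overnight starvation would harm these short-lived cells. We will keep immediate loading and analyse the counts conventionally.

For each mouse, we will average the triplicates and calculate net migration as (cells recovered with CXCL1 − cells recovered with buffer) ÷ cells loaded. Genotypes will be compared within littermate pairs, and we will report the mean paired difference with its 95% confidence interval. Buffer-only migration will also be shown separately. Conclusions will apply to single-cell chemotaxis.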